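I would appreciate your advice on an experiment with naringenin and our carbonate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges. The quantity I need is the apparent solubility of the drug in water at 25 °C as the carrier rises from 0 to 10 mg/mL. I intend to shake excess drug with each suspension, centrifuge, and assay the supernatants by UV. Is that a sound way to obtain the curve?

Yes, run it in water. Taking an aqueous supernatant is a poor choice when the goal is a drug-rich dry powder from these nanosponges, because an ethanol soak and filtration gives about ten times the loading. Your goal is solubility in water, so the aqueous phase is precisely what you need to sample. Ethanol would change the quantity being measured.

Prepare replicate vials across your carrier range, including water alone, with enough naringenin that solid remains in each. Shake them at 25 °C, protected from light, until successive samples give the same concentration. Centrifuge every vial at the same speed, for the same time and at that temperature.

Dilute a measured portion of each supernatant with a solvent that frees the drug, clarify it, and read it at 288 nm against matched standards. Subtract drug-free carrier blanks. Your apparent solubility includes drug held by carrier that stays suspended, so record the spin conditions with it. Then plot those aqueous concentrations against added carrier, as you intended.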